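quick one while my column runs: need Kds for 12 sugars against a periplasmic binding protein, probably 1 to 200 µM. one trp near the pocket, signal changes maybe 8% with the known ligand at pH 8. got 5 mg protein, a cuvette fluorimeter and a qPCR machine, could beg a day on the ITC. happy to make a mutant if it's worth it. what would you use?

I'd make a single-cysteine mutant and label it with IANBD or acrylodan, since 8% is thin for twelve sugars and some may give less. Try three sites around the cleft rim, avoiding sugar contacts, and keep the best responder. Changes of 50% or more are common.

Titrate 50 to 100 nM protein with about twelve points spanning 0.1 to 20 times Kd, correcting for dilution. Labeling can shift affinity, so check two or three sugars against wild type by ITC, at roughly 0.5 mg per small-cell run.

Meanwhile, rank all twelve by SYPRO Orange thermal shift in the qPCR machine (5 µM protein, 1 and 10 mM sugar). If only a few bind and your tryptophan signal is stable to 0.3%, skip the mutant. Dialyze thoroughly first, as these proteins often copurify with sugar.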